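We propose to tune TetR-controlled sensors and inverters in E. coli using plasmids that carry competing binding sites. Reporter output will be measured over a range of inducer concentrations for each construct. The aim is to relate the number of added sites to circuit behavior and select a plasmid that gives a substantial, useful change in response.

Results will be grouped by array design before site count, because bare operators change output more than the same number within intact promoters. No fixed factor will be used to convert between designs. Our candidates will be bare-operator arrays with varied spacers, in several lengths, each compared with the empty backbone. We will report leak, fold induction and, except for nearly flat curves, the midpoint. The largest shift will not decide selection, since additional sites make sensors leakier and can eventually flatten either circuit. We will select the shortest array that meets each circuit's specification.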